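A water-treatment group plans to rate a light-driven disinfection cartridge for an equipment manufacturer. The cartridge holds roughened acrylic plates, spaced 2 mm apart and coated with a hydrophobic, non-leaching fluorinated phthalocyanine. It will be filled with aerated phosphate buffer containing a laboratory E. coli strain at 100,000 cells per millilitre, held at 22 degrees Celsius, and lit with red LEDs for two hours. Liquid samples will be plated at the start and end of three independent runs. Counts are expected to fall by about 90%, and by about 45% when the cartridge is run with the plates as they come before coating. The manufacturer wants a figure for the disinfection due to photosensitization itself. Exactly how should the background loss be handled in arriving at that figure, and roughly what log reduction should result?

Can I simply subtract the uncoated result? Losses compound, so I would divide surviving fractions instead: log10(0.55/0.10) is about 0.74, against an uncorrected log10(1/0.10) of 1.0. But that assumes the uncoated cartridge loses cells as the coated one would without photochemistry.

Why would 45% disappear at all? Two hours in aerated buffer at 22 degrees should scarcely harm E. coli, and red light alone does little. Closely spaced, rough plates offer plenty of area for attachment, however, and an attached cell vanishes from a liquid sample just as a dead one does. Much of the background is probably adhesion.

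Would the coating leave that unchanged? I cannot assume so. Being non-leaching, it should not poison the liquid, but it replaces the very surface the cells stick to. A hydrophobic, fluorinated layer could retain more cells or fewer, and bare acrylic would misassign that difference to photosensitization. Coated plates kept dark would capture both their adhesion and any contact toxicity.

Could attachment also be part of the killing? Yes, because singlet oxygen travels well under a micrometre in water, so cells on or beside the coating are the likeliest victims. Liquid counts alone could miss the killing of cells already captured.

What would I do, then? I would pair each of the three lit runs with an identical coated cartridge kept dark at the same temperature, and report the mean and spread of log10(dark surviving fraction/lit surviving fraction). As one precaution, I would recover and plate attached cells from both, to check that the difference reflects death.

What do I expect? Probably less than 1 log, but about 0.7 only if the dark coated loss is also 45%. If it were 80%, the figure would be log10(0.20/0.10), or 0.3. I am confident about the control, but would promise no number until it has been run.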